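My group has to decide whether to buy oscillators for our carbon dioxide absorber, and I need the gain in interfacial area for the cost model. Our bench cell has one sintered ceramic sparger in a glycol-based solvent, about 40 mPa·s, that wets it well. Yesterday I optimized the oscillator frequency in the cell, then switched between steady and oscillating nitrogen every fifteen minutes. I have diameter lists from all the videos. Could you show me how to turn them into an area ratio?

The conversion is easy, but you need a new steady reference first. All your steady videos came after frequency optimization. In viscous, wetting solvents, oscillation can leave a sparger producing steady bubbles roughly 25–45% smaller, probably because liquid is pulled into its pores. This persists for half an hour, and possibly until drying. An absorber without an oscillator would never get that help. If your reference diameter is a third too small, its calculated area is 50% too large, which could reverse the purchasing decision.

Yesterday's videos cannot supply the missing baseline, so rerun as follows.

1. Drain, clean and dry the cell and sparger. Refill and set up on steady nitrogen. Keep your chosen frequency, and isolate the cell for any further tuning.
2. After size stabilizes, record the entire steady set over about the time you will spend oscillating.
3. Start oscillation, match the mean outlet flow, wait for stable sizes and record the entire oscillatory set.
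4. Preferably, resume steady flow and follow it for well over thirty minutes. Keep this third set out of both the reference and any drift correction.
5. Calculate number-mean diameters S, O and P for the three stages. Report the reduction as 1 − O/S and the carryover as 1 − P/S. Verify that S − O is well beyond the drift extrapolated from stage one.
6. For each of the first two stages, calculate the Sauter diameter, d32 = Σd³/Σd². Area per dispersion volume is a = 6ε/d32, where ε is gas holdup. At equal holdup, your ratio is the initial steady d32 divided by the oscillatory d32. Measure holdup in each stage if possible, since smaller bubbles rise more slowly.
7. Repeat from a cleaned, dried cell, confirming that the initial baseline returns, and use the spread between fills in the cost model.

Do not rescale the old data using my rough percentages. They rest on little evidence, and viscosity alone won't predict your value. Step 4, together with a fill run only on steady gas, will show what your sparger does.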